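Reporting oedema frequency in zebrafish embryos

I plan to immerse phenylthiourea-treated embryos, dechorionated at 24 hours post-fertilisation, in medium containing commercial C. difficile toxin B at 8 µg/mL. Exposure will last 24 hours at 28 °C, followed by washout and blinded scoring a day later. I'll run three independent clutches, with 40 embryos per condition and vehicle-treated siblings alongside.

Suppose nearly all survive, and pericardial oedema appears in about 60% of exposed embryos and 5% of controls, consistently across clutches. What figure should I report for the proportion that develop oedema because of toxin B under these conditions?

Your vehicle controls account for oedema from phenylthiourea, dechorionation and handling, but they would miss a contaminant in the toxin, such as lipopolysaccharide. C. difficile makes none, although recombinant production in E. coli could introduce some. Zebrafish embryos are quite tolerant of it by immersion, generally needing tens of micrograms per millilitre for overt toxicity. Even contamination at 1% of the toxin's mass would give only 0.08 µg/mL, roughly a hundredfold or more too little, so it is not a credible explanation for your result.

Losing affected embryos before scoring could also bias the frequency, but with nearly all surviving, this could shift it by only a few points.

Report that toxin B caused oedema in about 55% of exposed embryos above background, giving the observed 60% and 5% alongside. With 120 embryos per condition, a rough 95% confidence interval is 45 to 65 percentage points, and you should show the individual clutches too. If you want the proportion affected among embryos that would otherwise have been normal, it is (60 − 5)/(100 − 5), or about 58%. State that this applies to 8 µg/mL from 24 to 48 hours post-fertilisation, scored at 72 hours.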